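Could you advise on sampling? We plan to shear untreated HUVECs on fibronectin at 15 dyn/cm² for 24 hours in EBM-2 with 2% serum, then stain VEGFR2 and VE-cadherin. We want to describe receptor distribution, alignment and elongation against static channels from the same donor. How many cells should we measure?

Donor variation won't confound this, since both groups share one donor.

You are using a single medium, which matters when you remove a component and ask whether it was needed, because the answer can change with the surroundings. VEGFR2 knockdown impairs alignment and elongation in M199, with or without supplements, but neither in your medium, although shear still phosphorylates the receptor. Tie-2 is needed in both. However, you aren't removing or blocking anything, so there is no defect to conceal, and control cells align under your conditions.

Keep your medium. Fit ellipses to the VE-cadherin outlines of over 500 cells across at least five fields per channel. Calculate elongation as major axis over minor axis, report parallel and perpendicular fractions separately, and summarize per channel.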